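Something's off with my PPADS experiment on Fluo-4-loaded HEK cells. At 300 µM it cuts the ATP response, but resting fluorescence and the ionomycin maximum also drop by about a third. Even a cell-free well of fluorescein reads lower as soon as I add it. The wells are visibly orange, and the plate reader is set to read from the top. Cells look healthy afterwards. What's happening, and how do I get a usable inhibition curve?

This is almost certainly an inner filter effect. PPADS is an orange azo dye that absorbs blue and green light, and reading from the top sends both excitation and emission through the solution. Your fluorescein well shows that the loss needs no cells, so part of your apparent inhibition is optical.

For the next plate, I'd make these changes:

- Read from the bottom, using a confluent monolayer in black, clear-bottomed plates, so the light largely avoids the solution. If you can only read from the top, use the smallest practical volume.
- Preincubate with PPADS for 15 to 30 minutes and include the same concentration in the ATP and ionomycin additions. Run a buffer-only addition to check for optical steps.
- Subtract a background from unloaded cells at each PPADS concentration, then calculate ΔF/F0 using the baseline in PPADS. Constant attenuation cancels in this ratio. Cross-check by normalising to each well's ionomycin response.
- Run half-log steps from 0.1 to 300 µM in triplicate, against ATP near its EC80, since saturating ATP can hide inhibition.

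The correction has worked if ionomycin ΔF/F0 is roughly flat across the series while the ATP response falls. Try this on your existing data too. If the raw ATP response also fell by only a third, you may have little real block.

If attenuation persists, preincubate and wash just before adding ATP. PPADS block reverses slowly at several P2X receptors, although the apparent potency will depend on your timing. Otherwise, use a red indicator such as Calbryte 590 or 630, which avoids most of the absorption. Fura-2 is less attractive because PPADS also absorbs in the near UV.

An incomplete curve may be real pharmacology. HEK cells have endogenous P2Y receptors, including the fairly PPADS-insensitive P2Y2, whereas sensitive P2X subtypes are usually blocked at low micromolar concentrations. If you're studying a transfected receptor, run untransfected cells alongside.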